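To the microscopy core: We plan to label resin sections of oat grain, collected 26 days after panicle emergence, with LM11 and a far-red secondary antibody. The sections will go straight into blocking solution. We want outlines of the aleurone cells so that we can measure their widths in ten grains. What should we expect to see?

Wall autofluorescence is the usual concern in aleurone, but it is mainly blue, well away from your far-red channel.

Your plan also relies on one binding site in walls of differing chemistry. That misleads when the site is covered in the region being studied, so that material which is present goes unseen. In oat of this age, three to four layers beneath the aleurone stay nearly dark even after arabinofuranosidase. They label strongly after urea swelling and NaOH, probably because acetyl groups come off, so anyone interpreting those layers needs alkali.

You are measuring only the aleurone, however, and at this stage it is the one endosperm tissue that labels without enzyme or alkali. Expect outlined aleurone cells around a dark interior. We will block with 1% BSA in PBS for 30 minutes and apply LM11 for an hour at room temperature, then overnight at 4 °C, as usual.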